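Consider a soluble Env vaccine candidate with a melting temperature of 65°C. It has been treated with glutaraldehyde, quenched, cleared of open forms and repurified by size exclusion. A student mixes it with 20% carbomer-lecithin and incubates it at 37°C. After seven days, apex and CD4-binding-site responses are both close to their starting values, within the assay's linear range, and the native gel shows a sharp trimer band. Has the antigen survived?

Yes, the straightforward reading is correct. Carbomer-lecithin at body temperature can erase both binding signals within three days when Env is unfixed, even if its melting temperature is high. This preparation is cross-linked, however, and cross-linked trimers can last a week in that adjuvant. The gel agrees with the binding measurements, so there is no reason to repeat the work with hourly sampling. For each antibody, calculate 100 × day-seven response / starting response of the same fixed preparation without adjuvant, and report that the trimer remained intact for seven days.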